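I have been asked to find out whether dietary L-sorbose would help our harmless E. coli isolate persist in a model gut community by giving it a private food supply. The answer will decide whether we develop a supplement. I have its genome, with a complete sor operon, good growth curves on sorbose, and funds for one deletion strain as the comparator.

My comparator must really be unable to eat sorbose. If I remove sorAM, other phosphotransferase transporters may still feed the pathway, and I could reject a useful supplement because both strains benefit. I will delete the reductase gene sorE in frame and check for growth on sorbose alone over 72 hours. That block might trap sugar phosphate and flatter the parent, so I will also compare the mutant's broth curves with and without sorbose. If sorbose hurts it, I will titrate down, and if harm persists, I will report nutrition and sensitivity combined.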